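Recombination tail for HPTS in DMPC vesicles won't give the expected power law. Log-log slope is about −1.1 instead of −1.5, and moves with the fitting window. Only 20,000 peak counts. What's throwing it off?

My best bet is background flattening a tail with too few counts. With 20,000 at the peak, the tail falls to tens of counts per channel or fewer within a few nanoseconds, so a small offset changes the slope. Until it stops moving with the window, I wouldn't interpret −1.1 physically.

I'd check these in order:

- The baseline may be wrong. Estimate it from the channels before the rise, then shift it by its uncertainty and refit, which is your quickest test. Also subtract a matched dye-free vesicle blank, since lipid fluorescence isn't flat.
- Deprotonated dye emission may be leaking in. It is bright and lasts about 5.4 ns, so a trace swamps the tail. Use a narrow bandpass near 430 to 440 nm. A slope that steepens at bluer detection points to this.
- The lifetime correction may be off. The −1.5 law applies after multiplying the background-subtracted signal by exp(t/τ), using the deprotonated form's lifetime measured at 510 nm. Too short a τ flattens the tail, and the correction amplifies any leftover background.
- The window may start too early. The power law is asymptotic, so begin around 1 ns, take time zero from the instrument response and check that response for secondary peaks.

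For the next run, aim for 500,000 to a million peak counts, with detection below 1% of the laser rate and pulses at least 50 ns apart. Work at pH 5 to 6 with minimal buffer, which otherwise scavenges protons, and hold the temperature well clear of DMPC's 24 °C transition, say at 35 °C. Fit the raw counts with Poisson weighting, including background and lifetime in the model.

Measure free HPTS in water identically. If that also misses −1.5, the problem is the measurement or analysis. If it gives −1.5 while the vesicles hold −1.1 across windows, restricted proton diffusion near the membrane becomes plausible, and a full diffusion model is the next step. Let its proton transfer rate float, since HPTS trapped in phosphatidylcholine vesicles can deprotonate more slowly than in bulk water. Check whether that holds for DMPC from the initial decay of freshly gel-filtered vesicles, because outside dye hides the slowdown.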